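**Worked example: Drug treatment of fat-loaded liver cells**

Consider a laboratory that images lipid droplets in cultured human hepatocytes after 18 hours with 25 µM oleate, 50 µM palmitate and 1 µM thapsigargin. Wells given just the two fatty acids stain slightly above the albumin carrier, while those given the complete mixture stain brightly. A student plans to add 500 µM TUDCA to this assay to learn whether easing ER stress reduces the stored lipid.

Adding a chaperone to an established assay can mislead when the mixture is rich in palmitate. At around 200 µM, fatty acids may produce much of the signal unaided, and rescue can disappear. In this laboratory, however, the palmitate load is low and the fatty acids alone barely raise staining. Most of the induced signal depends on thapsigargin, so the student can use the existing mixture without titrating it.

The ordinary procedure has five steps.

1. Prepare carrier, fatty acids alone, and the complete mixture, each with and without TUDCA. Use triplicate wells, and keep albumin and solvent concentrations equal throughout.
2. Add 500 µM TUDCA to the appropriate wells before the challenge, and leave it present during the incubation.
3. Harvest parallel wells at about 4 hours to measure CHOP and spliced XBP1. These transcripts may have faded by the time lipid is read.
4. At 18 hours, stain droplets and nuclei and calculate lipid per cell. Confirm that nuclear counts are similar among groups, since cell loss complicates interpretation.
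5. Compare the complete mixture without TUDCA (S) and with it (R). Using the value for fatty acids alone (F), express rescue as (S − R)/(S − F). Repeat with independent cultures, and treat each culture as one replicate.

Because S lies well above F here, the ratio is stable and can be read directly. A value near one means that TUDCA prevented nearly all the lipid added by thapsigargin, whereas a value near zero means that it prevented almost none.

A fall in both lipid and stress markers supports a role for ER stress under these conditions. It falls short of proof, because TUDCA has other actions, some of which may show up as reduced lipid in wells without thapsigargin. If neither lipid nor the markers fall, the treatment has not been shown to relieve stress, and the test is inconclusive.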